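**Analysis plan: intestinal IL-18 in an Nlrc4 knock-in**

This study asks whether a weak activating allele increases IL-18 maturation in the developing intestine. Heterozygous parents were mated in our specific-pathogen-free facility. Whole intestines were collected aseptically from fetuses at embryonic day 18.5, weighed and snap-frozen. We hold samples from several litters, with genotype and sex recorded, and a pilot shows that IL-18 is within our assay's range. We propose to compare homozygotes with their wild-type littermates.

**Choice of design.** In colonized mice, commensals induce substantial intestinal IL-18 in both genotypes. This can obscure a weak allele despite littermate matching, and a negative comparison then calls for germ-free groups alongside the usual ones. Our samples were taken before birth, when the gut has no established microbiota. The background produced by resident commensals is absent, so we will use the ordinary littermate comparison without rederivation.

**Steps.**

1. We will define the smallest difference of interest and use the pilot variance to confirm that we have enough fetuses and litters.
2. We will exclude samples only for uncertain genotype or documented handling failure, and will make those decisions before unblinding.
3. We will homogenize whole intestines and assay them together, distributing genotypes and litters across plates. Technical replicates will be averaged, and IL-18 will be expressed per milligram of total protein.
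4. We will fit a model with genotype and sex as fixed effects and litter as a random effect. The primary estimate will be the homozygous-minus-wild-type difference, with its 95% confidence interval.
5. We will blot one fetus per lane, including a loading control and a mature IL-18 standard. The 24 kDa precursor and 18 kDa product will be quantified separately, because the immunoassay may recognize both.

**Interpretation.** We will report increased maturation only if a higher assay value is accompanied by a stronger cleaved band. A rise confined to the precursor will be described as increased precursor abundance. If the cleaved bands are similar and the interval excludes our smallest difference of interest, we will report no meaningful increase at this stage. If neither genotype has a detectable cleaved band, we will state that maturation was below detection.

**Scope.** Our conclusions will concern late fetal intestine. They will not establish the adult phenotype, caspase-1 dependence, the producing cell type or any link to disease.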